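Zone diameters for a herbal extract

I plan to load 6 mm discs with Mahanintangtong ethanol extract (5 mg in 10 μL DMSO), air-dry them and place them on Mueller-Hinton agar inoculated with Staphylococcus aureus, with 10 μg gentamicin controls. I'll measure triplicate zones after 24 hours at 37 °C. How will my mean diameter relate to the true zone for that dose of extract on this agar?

The first thing I would consider is the solvent. DMSO boils at about 189 °C, so air-drying will leave much of it in the disc, and concentrated DMSO can inhibit bacteria. To enlarge your zones, though, it would have to stay at several percent or more beyond the disc edge while the lawn establishes. Ten microlitres spreading through agar 4 mm deep falls to roughly 3% within a 5 mm radius and keeps diluting. Discs carrying this volume normally give no zone with S. aureus, so it is unlikely to contribute measurably. A DMSO-only disc dried the same way will document that.

The other consideration is that 500 mg/mL is a concentrated loading, and poorly water-soluble constituents may stay in the paper or precipitate near it. That could matter a great deal if you converted diameter into potency or ranked the extract against gentamicin. However, you are asking about the zone this dose produces on this agar, and limited diffusion is part of that quantity. It would become an error only if the stock were so uneven that discs received different doses, so mix it well before pipetting.

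Your mean should therefore be a good estimate of the true zone under these conditions, with no reason to expect it to run systematically high or low. Individual readings will probably differ by roughly a millimetre or two through variation in loading, lawn density and edge reading. Use a 0.5 McFarland inoculum and uniform agar depth, measure to the edge of growth rather than any extract stain, and report the mean and standard deviation including the 6 mm disc. If growth reaches the disc, record no zone. The gentamicin control will show whether the assay is performing normally.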